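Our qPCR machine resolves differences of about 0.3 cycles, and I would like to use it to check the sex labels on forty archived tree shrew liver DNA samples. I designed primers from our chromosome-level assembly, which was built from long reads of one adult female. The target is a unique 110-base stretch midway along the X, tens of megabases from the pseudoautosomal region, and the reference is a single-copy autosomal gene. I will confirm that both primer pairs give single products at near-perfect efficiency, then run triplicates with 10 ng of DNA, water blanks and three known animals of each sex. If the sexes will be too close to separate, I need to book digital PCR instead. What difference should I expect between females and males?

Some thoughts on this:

Females carry two copies of your target for every two copies of the autosomal reference, while males carry one. At near-perfect efficiency, halving the template costs one cycle, and even at 90 percent efficiency it costs about 1.08 cycles. The question is whether anything else could close that gap.

Your assembly came from a female, so it cannot show whether the Y carries a similar stretch. If it did, and both primers bound well, males would look like females. However, your target is far from the region where X and Y still recombine, so any surviving Y counterpart has probably been diverging for tens of millions of years and is unlikely to amplify equally well. Your three known males would also expose such a match directly.

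Females also have an inactive X, which differs in packing and methylation. That affects expression, but extraction strips away the proteins and the polymerase copies methylated DNA, so both chromosomes count. Liver cells can be polyploid as well, but doubling the whole genome doubles target and reference together and leaves their ratio alone.

The archived DNA might be more degraded than that of your known animals. With a haploid genome of roughly 3 pg, 10 ng supplies about 3,000 reference copies and 1,500 X copies in a male. Even if only a fifth remained amplifiable, sampling noise on 300 copies would be about 6 percent, or less than a tenth of a cycle. A 110-base target tolerates fragmentation well, and the reference corrects for losses that the two loci share.

You should expect a difference of about one cycle, with the X-minus-reference Cq higher in males than in females. That is more than three times your machine's resolution, and I am confident that triplicates will give you two distinct groups, anchored by the known animals. Go ahead with the qPCR as planned, without booking digital PCR.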